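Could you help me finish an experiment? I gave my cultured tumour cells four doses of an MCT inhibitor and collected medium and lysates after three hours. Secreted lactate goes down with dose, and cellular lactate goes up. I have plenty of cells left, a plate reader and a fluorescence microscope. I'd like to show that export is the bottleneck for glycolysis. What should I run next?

Find out whether the decrease lasts and what causes it. Retained lactate can drive export back towards normal, and slight cytoplasmic acidification can slow glycolysis directly, so your pattern is ambiguous.

1. Measure intracellular pH (pHi) at every dose with a calibrated ratiometric dye. Favour doses that leave it alone.

2. Determine permeability. With drug present throughout, give 30 mM lactate for five minutes, then remove it quickly. Multiply the initial rate of pHi rise by intrinsic buffering capacity, obtained by stepwise ammonium removal. Divide by [H⁺]in × 30 mM × 10^(pHi − loading pH).

3. Sample well-buffered, density-matched cultures over 16 hours, recording medium pH. Take slopes after any lag, then recheck permeability.

4. Plot relative flux against relative permeability. A flat line means compensation, while a proportional drop at steady pHi supports your bottleneck. If pHi fell, vary medium pH without drug to see whether acidity explains the loss.

Experience is mixed. Pancreatic lines can recover, breast cancer and osteosarcoma lines sometimes don't, and lactate itself inhibits mouse T-cell glycolysis, so also test your cells with added L-lactate.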